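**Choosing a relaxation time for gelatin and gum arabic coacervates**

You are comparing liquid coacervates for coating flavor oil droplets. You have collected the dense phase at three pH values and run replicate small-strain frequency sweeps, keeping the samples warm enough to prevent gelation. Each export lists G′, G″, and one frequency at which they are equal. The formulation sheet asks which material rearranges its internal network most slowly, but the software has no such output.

**Likely trap.** It is tempting to invert the crossing frequency, but this is exact only for a liquid with one relaxation mode. Coacervates often have a fast mode, attributed to chain conformations, and a slow one, attributed to network rearrangement. When the fast viscosity is more than about a quarter of the slow viscosity, the crossing mainly reflects the fast mode. By calculation, equally viscous modes at 5 and 50 ms cross just once, at an inverse frequency near 6 ms. If pH shifts the viscosity balance, your ranking could reverse.

**Remedy.**

1. Convert hertz to angular frequency with ω = 2πf.
2. Fit the two columns together to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], summing over i = 0 and 1. Share the viscosities ηᵢ and times τᵢ between the equations, keep them nonnegative, and require τ₀ < τ₁. Minimize logarithmic residuals from several starting points.
3. Test simpler models using residual plots and an information criterion. If τ₀ cannot be distinguished from zero, retain only η₀ω in G″ for that component. Keep a single mode if it is adequate.
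4. Bootstrap the replicates to obtain intervals. If 1/τ₁ falls outside the sweep or τ₁ is loosely determined, collect lower frequencies.
5. Confirm that η₀ + η₁ agrees with the low-frequency value of G″/ω and roughly with the viscosity from tracking embedded beads.
6. Enter τ₁ on the sheet, accompanied by τ₀ and η₀/η₁. Order the formulations by τ₁ only where the differences exceed the uncertainty, since standard errors can approach 50%.

**If trouble persists.** A batch that has gelled, changes rapidly, or shows a power-law spectrum may have no single rearrangement time. For old records containing only the crossing, label its inverse "crossover time" and treat it as a lower bound on τ₁ under this model.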